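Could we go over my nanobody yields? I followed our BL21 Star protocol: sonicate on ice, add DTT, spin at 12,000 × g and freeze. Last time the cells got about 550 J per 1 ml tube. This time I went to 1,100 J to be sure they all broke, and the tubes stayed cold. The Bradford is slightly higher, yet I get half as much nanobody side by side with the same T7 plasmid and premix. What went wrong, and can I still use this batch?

You most likely oversonicated it, and yes, the batch should still be usable. Doubling the energy can cut activity even when the tube stays cold. The slightly higher Bradford suggests that 550 J was already breaking most of the cells, and the assay counts inactive protein just as readily as active protein.

Try a runoff first. BL21 Star extract does well without one at about 550 J per ml, but at double that it can restore some T7 expression, possibly by clearing nucleic acids and debris released by harsh lysis. Thaw an aliquot, incubate it at 37°C for an hour, spin at 12,000 × g for 10 minutes at 4°C and keep the supernatant. Runoff is normally done before freezing and may not work as well afterward, so compare it with an untreated aliquot. If it helps, treat the rest and flash freeze single-use aliquots.

The other real possibility is that the magnesium optimum has shifted, as it often does between batches, so your premix may suit the old extract better. Titrate from about 4 mM below to 4 mM above your usual level in 2 mM steps, and try extract at 25, 30 and 35% of the reaction volume. Less likely, the culture was harvested later or induced less well, leaving fewer active ribosomes or less T7 polymerase. Check your growth notes and add purified T7 polymerase to one reaction.

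You can run all of this in one experiment using sfGFP, with the old extract as the control, but judge the runoff by soluble nanobody too, since sfGFP can rank extracts differently. If magnesium or polymerase closes the gap, just adopt that condition and confirm it with the nanobody. If sfGFP stays at about half even after runoff, the loss is probably permanent. If sfGFP is normal and only the nanobody is down, compare its total and soluble fractions on a gel or blot to see whether it is aggregating, and try expressing at 25°C if so.

Even at half the yield, I'd use this batch for screening and routine production, running twice as many reactions rather than deeper ones so that they stay aerated. Just keep any yield comparisons within one batch. For the next prep, go back to 550 J per 1 ml with the same amplitude and pulses and no runoff, which usually beats rescuing an oversonicated batch. If you want reassurance about lysis, split one cell suspension and try 400, 550 and 700 J, then choose by expression instead of by Bradford.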